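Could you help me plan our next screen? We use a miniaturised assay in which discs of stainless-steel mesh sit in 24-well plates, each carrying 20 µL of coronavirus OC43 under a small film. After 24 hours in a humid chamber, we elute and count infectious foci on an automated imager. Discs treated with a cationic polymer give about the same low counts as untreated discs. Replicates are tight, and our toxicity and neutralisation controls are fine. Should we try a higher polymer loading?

Keep the loading for now, and find out what the untreated mesh is doing. Bare steel filter material can cut recoverable OC43 by four logs or so over a day of wet contact, so an active polymer could score zero against it. Counting foci in a smaller format does not change that.

1. Repeat with treated discs, untreated discs and at least three empty sterile plastic wells. Match the inoculum, film, incubation and elution throughout.

2. Elute extra untreated discs immediately for a baseline.

3. Convert counts to mean log₁₀ focus-forming units per cm² for the baseline (U₀) and the incubated plastic (P), untreated mesh (U) and treated mesh (C).

4. Report background decay as U₀ − P, mesh activity as P − U, the treated article's activity as P − C, and the usual reduction as U − C.

5. Compare the absolute titres with your detection limit. If U is near P and well above that limit, your original comparison stands. If U is far below P, suspect the mesh. If both collapse, shorten the exposure.

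6. If the mesh is active, run a drying test. Put 75 µL of virus on 2.5 cm treated and untreated squares and on plastic. Leave them uncovered in a safety cabinet until dry, about three hours, then elute and titrate.

7. Confirm that U stays near P in the drying test before crediting U − C to the polymer. Steel can be inactive under these conditions, but the evidence comes from one filter material, so yours needs checking.

Label P − C as a non-standard comparison, and do not assign all of it to the polymer, because exposed wire may contribute. Mesh may also retain virus, which lowers recovery without inactivating it. Compare loadings once you have an exposure in which bare mesh behaves like plastic.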